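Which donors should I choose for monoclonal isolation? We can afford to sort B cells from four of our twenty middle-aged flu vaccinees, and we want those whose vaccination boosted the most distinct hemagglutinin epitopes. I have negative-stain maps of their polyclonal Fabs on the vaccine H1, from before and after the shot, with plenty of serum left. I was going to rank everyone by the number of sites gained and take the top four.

Complete the counts before you rank anyone. At present they favor people whose Fabs bind vaccine H1 stably. Someone with a broad recall response could look narrow, because avidity lets the vaccine stimulate old memory cells whose antibodies, once cut into Fabs, may detach during sample preparation.

Make two older H1 trimers suited to your donors' ages, including one from their childhood. Using the spare serum, map the earlier and later draws on each trimer separately, keeping the time from column to grid constant. For every donor, list the sites that emerged or increased on each of the three antigens. Merge the lists, counting each epitope once, and rank on that total. A site equally occupied at both draws earns nothing, which is why the older trimers need baselines too.

Your top four may or may not change, as there is little evidence on how often sites are missed. If imaging time is tight, start with several donors, including low scorers, and continue with whichever trimers reveal more. Back up decisive sites with paired-serum competition before thawing cells.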